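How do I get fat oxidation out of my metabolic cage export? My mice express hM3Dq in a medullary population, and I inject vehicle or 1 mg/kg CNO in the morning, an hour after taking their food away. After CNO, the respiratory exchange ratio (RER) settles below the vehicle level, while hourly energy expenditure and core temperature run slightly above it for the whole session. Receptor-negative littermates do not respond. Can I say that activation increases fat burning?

Yes, provided the ordinary calculation bears it out. With both gases in ml/h, fat oxidation in mg/h is 1.67 × (VO2 − VCO2). Work it out for each hour, total it over a fixed window, and compare the CNO-minus-vehicle difference between your hM3Dq mice and their littermates.

The time to distrust a low RER is when strong chemogenetic stimulation sends mice towards torpor. They become cool, their expenditure sinks, and fat supplies a bigger fraction of a smaller budget. The remedy then is to reduce CNO, perhaps to around 0.03 mg/kg, until temperature and expenditure are preserved.

Your animals are warmer and spending more energy, so that explanation does not fit, and it gives you no reason to change dose. A bigger fat fraction of a bigger budget means more fat oxidised. Removing the food has also dealt with differences in eating during the session, although slower emptying of an earlier meal could play a part. Report the oxidation rate with the dose, RER, expenditure and temperature.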